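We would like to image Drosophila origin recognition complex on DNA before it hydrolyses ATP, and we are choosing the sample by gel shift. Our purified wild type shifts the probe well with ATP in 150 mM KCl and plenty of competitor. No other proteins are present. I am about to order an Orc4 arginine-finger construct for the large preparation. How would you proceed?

Try your existing wild type with ATPγS first. In budding yeast, that combination suppresses hydrolysis and keeps binding near normal, while the arginine-finger mutant, despite convincing low-salt footprints, binds about sevenfold less in stringent shifts. You could end up imaging mostly bare DNA.

Flies may differ, so compare ATP, ATPγS and apyrase-treated nucleotide-free reactions in your imaging buffer, measuring shifted/(shifted + free) below saturation. Proceed if ATPγS matches ATP and turnover stays low throughout sample preparation. Use the mutant only if it shows wild-type binding and ATP stimulation in that test.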